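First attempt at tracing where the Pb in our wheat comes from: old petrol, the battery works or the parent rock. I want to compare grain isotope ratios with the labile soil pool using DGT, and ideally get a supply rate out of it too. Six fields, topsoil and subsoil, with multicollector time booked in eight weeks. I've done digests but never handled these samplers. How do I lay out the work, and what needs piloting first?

Start by checking that your three sources are isotopically distinguishable, since battery lead can overlap petrol or a petrol and rock mixture. Use soil beside the works, old roadside soil and parent rock, and seek an early multicollector slot, including 204Pb.

- In weeks 1 and 2, sample, air-dry and sieve to 2 mm. Order Chelex devices, then practise on a known Pb solution and run blanks.
- In weeks 3 and 4, pilot your highest and lowest Pb soils and your grain digests. Aim for your facility's required mass, often tens of nanograms, with blanks below about 1%.
- In weeks 5 and 6, run all twelve soils in triplicate, plus blanks.
- In week 7, purify the Pb alongside reference materials, leaving week 8 spare.

Hold soil at about 60% water holding capacity for two days, then as a paste for 24 hours. Smear paste on each window, press in gently and expose for 24 hours at constant temperature. Rinse, then elute the resin gel in 1 mL of 1 M nitric acid overnight.

Expect roughly 20 ng per µg/L of DGT concentration. If short, as is likely in uncontaminated soil, pool devices or deploy extras for longer.

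Mass divided by area and time gives flux to the sampler, an index of supply to roots. Keep to Chelex for this, as TK100, another resin used for isotope work, releases protons that may free sorbed Pb and inflate the flux. Centrifuge spare paste for porewater to assess resupply. Collect airborne dust too, because grain Pb can bypass the soil entirely.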